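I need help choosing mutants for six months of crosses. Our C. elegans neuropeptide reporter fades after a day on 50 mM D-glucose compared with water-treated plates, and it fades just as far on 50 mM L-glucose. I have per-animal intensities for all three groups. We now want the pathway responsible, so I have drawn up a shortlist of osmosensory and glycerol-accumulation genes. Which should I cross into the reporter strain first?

Hold the crosses until you have tested sorbitol, because your shortlist assumes an osmotic cause that these data do not establish. L-glucose tells you whether the sugar must be metabolized. It also shares glucose's chemistry and can trigger a response in its own right, so you could spend months on the wrong pathway.

Run water, D-glucose, L-glucose and sorbitol plates together, with all solutes at 50 mM, in independent batches. Put confidence intervals on sorbitol versus water, each glucose versus sorbitol, and D-glucose versus L-glucose. Confirm the pattern on killed bacteria, keeping all four groups. Then choose as follows:

- If all three solutes dim the reporter similarly, start with your osmosensory mutants.
- If both glucoses dim it clearly more than sorbitol, which stays near water, broaden the search beyond osmotic genes. Glycation is one possibility, but these controls identify no mechanism.
- If sorbitol is inconclusive, try an unrelated osmolyte before committing.

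L-glucose is inactive for some phenotypes, and evidence on when it acts is sparse. Your shortlist may survive, but keep sorbitol in the mutant assays either way.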